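A measurement that pools several contributors overstates whichever one it is taken to represent. Ordinary antibody assays for the blood protein ANGPTL3 count apparently inactive single chains together with active triplets, and the error survives checks of dilution and calibration.

Likewise, infrared estimates of polymer bonded to cellulose include unattached particles caught during precipitation. Longer washing cannot help, and the particles must be removed beforehand. In both cases, progress requires a step that distinguishes the contributors.

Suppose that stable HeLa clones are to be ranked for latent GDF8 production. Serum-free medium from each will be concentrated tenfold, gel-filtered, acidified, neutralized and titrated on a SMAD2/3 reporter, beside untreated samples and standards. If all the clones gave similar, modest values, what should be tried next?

Here too, a shared signal could bury the target beneath other contributions. The reporter is as undiscriminating as the antibodies, and host proteins persist like the particles. Acid can elicit unrelated activity from HEK293T fractions, possibly latent TGFβ. If HeLa fractions behave similarly, poor clones would be overrated without any planned control objecting.

Before screening more clones, repeat non-saturating dilutions with and without 100 nM GASP1, a selective GDF8/GDF11 inhibitor. Convert responses to concentrations and rank by the amount blocked. Check the remainder against empty-vector medium given identical purification and acid, and purify further if it dominates. Confirm the leading clones without acid, on reporter cells expressing the GDF8-activating protease TLL2.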